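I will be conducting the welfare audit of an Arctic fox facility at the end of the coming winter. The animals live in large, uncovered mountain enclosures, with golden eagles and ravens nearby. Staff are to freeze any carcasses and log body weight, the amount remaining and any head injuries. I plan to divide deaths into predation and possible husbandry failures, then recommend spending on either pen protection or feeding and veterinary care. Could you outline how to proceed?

Your recommendation depends on the cause assigned to each death, and that log could put eagle kills under husbandry. Some captive Arctic foxes killed by golden eagles have no skull punctures, but are punctured across the back of the neck and shoulders. You could end up changing the feed while the pens stay exposed.

1. Arrange prompt recovery now. A fox can be largely eaten within about four hours, so ask staff to collect bodies on sight, photograph tracks and save camera files.
2. Have all remains kept, however slight. Neck and shoulder wounds can still be visible after heavy feeding, and some eagle kills retain feathers in the mouth when little else is left.
3. After checking the skull, skin the neck and shoulders. Photograph punctures, which probably come from talons during the kill, and describe the surrounding trauma. This is the most important addition to your log.
4. Write down whether the jaws are closed, open them, and store any feathers separately for identification. The fox may have bitten its attacker, but a raven or feeding eagle could also be the source. Use feathers as a reason to review that day's footage, and never as the verdict.
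5. Record severed ribs separately. They are said to mark eagle feeding, and do not show how the animal died.
6. Have a vet assess any remaining organs and fat, alongside health and feeding records. The weight of a partly eaten body cannot demonstrate starvation.
7. Attribute predation from wounds, tracks and images, and require positive evidence for husbandry failure too. An empty mouth does not exclude an eagle, and a freshly stripped carcass can have no talon marks even with head and skin present.

The routine is practical, but how often it misclassifies is unknown, so report unexplained deaths as their own category. Direct the money towards the causes you can support, and if unexplained deaths dominate, fund cameras and more frequent rounds first.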